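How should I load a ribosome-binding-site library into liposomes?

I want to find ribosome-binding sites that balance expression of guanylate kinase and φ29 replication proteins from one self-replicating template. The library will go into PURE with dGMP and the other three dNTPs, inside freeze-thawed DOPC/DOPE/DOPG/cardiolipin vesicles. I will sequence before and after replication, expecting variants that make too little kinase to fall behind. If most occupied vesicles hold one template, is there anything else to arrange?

Best answer: You should change the lipids too. In this system, even DNA with no kinase gene replicates substantially when producer liposomes are in the same tube. Your weak kinase expressers can therefore gain reads from their neighbors' work. Sparse loading reduces co-encapsulation, but this cross-feeding occurs between genotypes that start apart. Nucleotide leakage is the likely explanation, though fusion or brief rupture could also share contents.

Make the vesicles from 35 mol% DOPC, 25 mol% DOPE, 8.5 mol% DOPG, 1.5 mol% cardiolipin and 30 mol% cholesterol. Use newly coated beads, since holding cholesterol-containing beads at −20 °C for over two days can harm the reaction.

For equal mixtures of separately made producer and nonproducer liposomes, cholesterol raises the producers' relative amplification about twofold in a round. That figure is not a forecast of your library's enrichment, and some poor kinase expressers will still be copied. Active DNA is also favored in this membrane when templates are pooled before loading, as yours will be. Keep the dilute loading and run the library in the cholesterol blend.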